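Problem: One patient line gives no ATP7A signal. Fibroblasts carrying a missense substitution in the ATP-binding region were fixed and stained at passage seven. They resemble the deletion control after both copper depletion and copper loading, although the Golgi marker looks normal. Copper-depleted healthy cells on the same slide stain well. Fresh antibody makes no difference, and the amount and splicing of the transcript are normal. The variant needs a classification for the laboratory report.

Reporting "misfolded and degraded" now could label a line with a normal amount of ATP7A as a null. Native ATP7A is visible mainly because it is packed into the trans-Golgi network. Spread more widely, the same amount can sink into background, as your copper-loaded healthy cells should demonstrate. With normal RNA, suspect failed Golgi localisation first.

Remedy: Mark the staining as unresolved and run a Western blot of whole-cell lysates, loading equal amounts from the patient, healthy and deleted lines. Identify the ATP7A band by its absence from the deleted lane.

If the patient's band is normal, report that the protein is present but fails to concentrate in the trans-Golgi network. Name a destination, such as the plasma membrane, only after surface labelling or fractionation.

If the band is weak or missing, instability becomes likely. Compare cultures grown at 30 °C and 37 °C on one blot, where more protein after cooling supports a folding defect.

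The expectation of dispersal rests on few patient lines, so let your own blot decide.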